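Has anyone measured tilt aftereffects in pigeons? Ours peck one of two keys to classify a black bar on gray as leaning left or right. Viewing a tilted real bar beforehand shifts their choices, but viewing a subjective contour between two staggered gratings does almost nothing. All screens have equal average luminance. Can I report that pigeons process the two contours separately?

Not yet, because your test also removes the gratings, and a changed background can conceal transfer regardless of average luminance.

Superimpose the bar on the same grating with the stagger removed. Preserve its orientation, line width, spacing, luminances and aperture, but place the lines midway between their adapting positions. Also try lines that stop short of the bar, with irregular ends, to check intersections. For equal-luminance mismatches, use gray and jittered short perpendicular lines, equating total length across the short-line displays.

Counterbalance adaptation blocks and get a baseline on every background. Fit P(right) = 1/(1 + exp(−a(x − b))) to tilt x, and subtract each baseline b from the corresponding adapted b. Then ask whether each bird shifts more on matched than mismatched backgrounds, checking a for poorer discrimination. Keep your real-bar effect as a reference, but dividing by it fixes nothing.

This advice comes from limited human evidence, so that comparison is your check on whether it holds in birds. Any transfer you uncover will probably be modest.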